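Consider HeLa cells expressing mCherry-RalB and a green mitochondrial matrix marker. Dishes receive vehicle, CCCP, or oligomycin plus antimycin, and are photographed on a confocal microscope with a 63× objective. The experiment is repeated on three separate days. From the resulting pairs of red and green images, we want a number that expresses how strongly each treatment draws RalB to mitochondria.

Start with where the light originates. A vesicle that stops next to a mitochondrion occupies its own space, so much of its fluorescence falls outside the mitochondrial mask. Ral tends to form such neighboring puncta after CCCP, whereas oligomycin plus antimycin tends to produce rings.

Let I be the mean RalB intensity inside the mask and B the mean in a surrounding band. Adjacent recruitment barely changes I or pixel overlap, but it raises B. Thus I/B can fall as protein arrives. The first step must therefore be to plot intensity across mitochondria for every treatment. Coincident peaks justify overlap, while offset peaks require a measure of nearness, applied to all conditions.

To construct one, replace shared pixels with shared neighborhoods:

1. Remove noise with a median filter and diffuse background with a top-hat filter, then threshold both channels.
2. Within a moving square, let m count mitochondrial pixels, p count RalB pixels and u count their union.
3. Reward balanced presence with min(m/p, p/m), which requires no overlap.
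4. Multiply by (m + p)/(2u) to give extra credit for coincidence. Identical masks now yield 1, and equal but separate areas yield 0.5.
5. Assign zero where either channel is missing, average the nonzero values, and compare the daily means.

The construction dictates the controls. Tiny squares exclude neighbors and huge ones merely compare total areas, so try 4, 8, 16 pixels and onward to cell width on pilot controls. Freeze the best-separating size before analyzing fresh images. Since areas determine the score, repeat it at other thresholds and track omitted windows. Since perinuclear crowding also creates neighbors, compare measured puncta-to-mitochondria distances with randomized positions in that region.

Experimental support for this index is narrow, and direct distances may work equally well. A rise demonstrates nearness only, while a negative conclusion requires unchanged proximity and proof that the drug acted.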